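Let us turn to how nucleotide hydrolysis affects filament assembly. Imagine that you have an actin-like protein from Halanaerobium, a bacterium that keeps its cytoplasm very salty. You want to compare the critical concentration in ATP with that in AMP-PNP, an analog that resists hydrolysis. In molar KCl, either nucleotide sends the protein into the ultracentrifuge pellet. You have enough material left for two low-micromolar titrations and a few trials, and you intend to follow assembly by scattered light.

Before you spend that protein, find out whether the instrument can see it. Muscle actin teaches us to expect a bright signal within minutes, yet a halophilic actin that pellets may look like buffer for hours. You could wrongly conclude that neither nucleotide works.

What can rescue the measurement is crowding, probably because it collects small filaments into bundles. That explanation is untested, and the recipe comes from just one haloarchaeal actin, so begin with a trial. Take your most concentrated sample, with and without 17.6% PEG 8000, and give it 3 mM magnesium nucleotide for three hours at 37 °C. Measure at right angles, at 315 nm. You want a clear signal, quiet ADP and protein-free controls, and no salt crystals. Adjust the PEG accordingly, or drop it if the plain sample scatters well.

Now run both titrations, check that the endpoints hold steady, and subtract matching blanks. Fit each to I = b + m·max(0, C − Cc), a baseline that starts climbing when total protein C passes the critical concentration. Compare these apparent values with pelleting done without PEG. And draw no conclusions about turnover in cells, because PEG can stabilize the polymer.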